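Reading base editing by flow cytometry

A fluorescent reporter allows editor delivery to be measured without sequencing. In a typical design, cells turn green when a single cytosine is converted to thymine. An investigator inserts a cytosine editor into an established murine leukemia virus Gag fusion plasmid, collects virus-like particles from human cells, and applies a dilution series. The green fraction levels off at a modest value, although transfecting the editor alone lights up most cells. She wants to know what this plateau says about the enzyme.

The plateau cannot establish an enzymatic ceiling, because poorly loaded particles may saturate uptake. Gag and editor form one polypeptide, and Gag's native coding sequence can restrict its supply even in a backbone that serves other cargoes well.

She should humanize only the fusion's Gag codons, preserving the amino acids, and produce both versions together. She should then measure editor per unit of p30 capsid by ELISA and repeat the cytometry at matched doses. If cargo and green fraction climb together, supply was limiting. Recoding can roughly double packaged AncBE4max, but other editors remain untested.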